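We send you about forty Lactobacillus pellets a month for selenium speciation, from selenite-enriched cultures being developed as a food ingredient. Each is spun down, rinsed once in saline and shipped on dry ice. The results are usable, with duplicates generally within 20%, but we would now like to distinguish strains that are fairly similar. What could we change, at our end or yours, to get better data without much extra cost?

I'd start with the washing. One rinse can leave variable amounts of medium and loosely bound selenite, which matters most if your scatter is in the inorganic fraction.

1. Wash three times in cold saline, using at least ten pellet volumes and draining thoroughly. Try this against your current method on one split culture, and send the final rinses too.
2. Standardise the inoculum, selenite timing and growth phase at harvest, and use one medium batch per comparison.
3. Send three independent cultures per strain, with a reference strain in every shipment. Testing fewer strains at once keeps the cost level.
4. Have us freeze-dry and homogenise the pellets, then report by dry weight, since water content varies.
5. Ask us to run compared strains together in random order, with a selenised yeast reference material and total selenium to check recovery. Flag pink or red pellets, which suggest elemental selenium that routine speciation misses.

To locate the scatter first, send three pellets from one culture for us to extract twice each. Differences between pellets point to harvesting, while differences within them point to our extraction or measurement. If both are small, culture variation probably dominates, and more biological replicates are the best investment.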